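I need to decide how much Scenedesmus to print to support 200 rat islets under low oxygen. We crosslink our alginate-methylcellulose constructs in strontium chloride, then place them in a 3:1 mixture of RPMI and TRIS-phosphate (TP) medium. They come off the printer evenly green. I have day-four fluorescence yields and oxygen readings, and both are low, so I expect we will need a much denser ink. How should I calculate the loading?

Repeat the measurement before scaling up, because you may be measuring dying algae. Going directly from strontium into RPMI-based medium can slowly kill Scenedesmus, and denser ink would leave that cause in place.

Immediately after crosslinking, immerse fresh constructs in TP for five full minutes, then switch to your mixture. Quick rinsing helps little. Strains may differ, so include unsoaked and TP-only controls, and check islet viability.

Allow four to seven days for recovery. Then divide the islets' total oxygen demand by net production per volume of soaked ink to estimate the volume needed.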